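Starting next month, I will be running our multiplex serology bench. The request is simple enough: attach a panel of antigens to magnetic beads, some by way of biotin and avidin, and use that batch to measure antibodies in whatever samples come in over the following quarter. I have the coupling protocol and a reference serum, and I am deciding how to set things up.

The attached proteins will set my shelf life. Left refrigerated for weeks, the less stable ones, biotinylated antigens in particular, may read higher or lower than they did at first. So coupling day must end with every region at −80°C in light-protected, single-use aliquots. Plain storage buffer is enough for one freeze-thaw, and I will discard whatever a run leaves over. Not every protein has been tried this way, so my reference serum will test frozen against unfrozen beads the next day and then go on every plate.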